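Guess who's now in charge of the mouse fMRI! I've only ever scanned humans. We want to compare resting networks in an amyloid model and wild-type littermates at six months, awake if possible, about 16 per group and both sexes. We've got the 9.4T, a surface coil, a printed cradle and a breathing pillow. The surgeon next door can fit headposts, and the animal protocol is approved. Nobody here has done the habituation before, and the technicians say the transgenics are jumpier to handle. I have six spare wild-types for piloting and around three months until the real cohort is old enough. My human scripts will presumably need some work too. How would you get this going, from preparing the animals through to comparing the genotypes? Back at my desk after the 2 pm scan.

Start by piloting headposts and habituation on the six spares, because your biggest risk is that jumpier transgenics give you stress and motion differences that look like amyloid effects. Use a light, nonmetallic post that clears the coil, with thin, bubble-free cement to limit dropout.

Allow two weeks' recovery, several days of handling, then about ten daily mock sessions building from 5 to 45 minutes, with recorded scanner noise, ear protection and rewards. Track weight, droppings, breathing and struggling, and set readiness and stopping criteria. Try a few transgenics early if you can, since wild-types may flatter the protocol.

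In month two, scan the pilots twice. Start with gradient-echo EPI at TR 1 s, TE 12 to 15 ms, 0.25 mm in-plane and 0.5 mm slices, for two ten-minute runs plus reversed phase encoding. Look for reproducible bilateral somatosensory and cingulate-retrosplenial networks. If motion or stress stays high, switch everyone to low-dose medetomidine with about 0.5% isoflurane, protocol permitting. Decide in time to operate five weeks before scanning.

Use RABIES with a mouse atlas for preprocessing, since human masks and motion thresholds won't transfer. Interleave genotypes and sexes, scan blind, and compare a few prespecified networks, with sex and motion as covariates and litter as a random effect. Sixteen per group will only detect large effects.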